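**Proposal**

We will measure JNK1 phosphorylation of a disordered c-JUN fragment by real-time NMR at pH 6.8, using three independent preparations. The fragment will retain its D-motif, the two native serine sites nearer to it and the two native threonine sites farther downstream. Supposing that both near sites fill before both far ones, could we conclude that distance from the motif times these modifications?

**Review**

Every near target in this design is of one kind, and every far target of another. When two properties are sorted together like this, a trend in either looks like a trend in the other, and replication cannot separate them.

The expected order would thus fit a chemical preference just as well as a ruler. Calling it a distance effect would probably overstate the role of spacing and encourage designs that fail.

Indeed, over about 13 to 43 residues downstream, JNK1 can be nearly indifferent to distance. Serine tends to react faster than threonine, and flanks contribute enough to overturn that ranking. Position acts mainly through direction, with upstream sites reacting very poorly. Since laboratories do not all agree, the proposal should test this in its own fragment.

Please add three separate constructs. In one, exchange the near and far segments, flanks included. In another, move the D-motif closer to the threonines while keeping them downstream and within that range. In the third, exchange only the acceptors. Assign peaks with single alanine mutants and fit each site to 1 − exp(−kt).

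If sequence dominates, rates should largely travel with the segments, and the threonines should respond little to the motif's move (any serine left upstream will slow sharply, through orientation rather than distance), while the acceptor exchange may reorder the sites only partly. Claim control by distance only if the rates follow position.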